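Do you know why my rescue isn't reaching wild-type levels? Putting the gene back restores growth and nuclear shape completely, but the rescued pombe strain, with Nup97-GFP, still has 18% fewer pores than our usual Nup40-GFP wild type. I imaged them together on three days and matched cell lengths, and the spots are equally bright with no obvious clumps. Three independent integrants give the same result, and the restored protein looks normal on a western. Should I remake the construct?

I wouldn't remake it. The likeliest explanation is that you're comparing Nup97-GFP with Nup40-GFP. In pombe, different tagged nucleoporins can give reproducibly different counts, even when the spots are equally bright. The cause is unclear, so you have to measure the size and direction of the offset. Normal growth, shape and protein, with three integrants agreeing, all suggest that your construct works.

The quickest test is to count a wild type carrying the same Nup97-GFP allele, ideally the parent of your mutant. If you don't have one, cross the tag into your wild-type background and check that auxotrophies match. Image it alongside the rescue and the Nup40-GFP strain, with about 30 to 50 length-matched cells each on three days, and count blind. Include the unrescued Nup97-GFP mutant to show how much you've recovered. Since counts also vary between sessions, divide the rescue and mutant values by that day's Nup97-GFP wild-type mean.

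If the Nup97-GFP wild type is also about 18% low, your rescue is complete, and that strain becomes your control. Its lower count alone doesn't mean that it has fewer pores or a faulty tag.

If the gap persists with matched tags, backcross the rescue and compare sibling spores, since all three integrants would share any second mutation in their parent. Should the deficit track with the rescued deletion, restore the untagged gene at its native locus with its own promoter and terminator. That covers both subtly altered regulation and an effect of the deletion on a neighbouring gene.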